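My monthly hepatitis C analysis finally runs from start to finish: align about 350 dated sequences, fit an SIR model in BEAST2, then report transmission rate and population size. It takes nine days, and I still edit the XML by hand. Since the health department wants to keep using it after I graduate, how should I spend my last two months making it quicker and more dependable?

I'd automate the XML first, then check accuracy while speeding up the run, and keep the last two weeks for handover. The department can live with a slow monthly analysis, but hand editing is likely to break it once you leave.

Spend the first two weeks turning your working XML into a template, filled by a script from the alignment, a metadata file and a short settings file. Wrap everything in Snakemake, keep it in the department's Git repository, and pin BEAST2, its packages and Java in a container. Make it stop on duplicate names, missing dates or poor sequences. Save your current results as the reference for every later change.

With default priors, BEAST2's birth-death SIR model can overestimate population size and underestimate the per-pair transmission rate severalfold, even when chains converge. This may not hold for your version or setup, so if that's your model, check by fitting a few alignments simulated with known values, in parallel. If they show bias, try approximate Bayesian computation with a tree-shape kernel for those two numbers, testing it the same way. Keep BEAST2 for removal and sampling rates.

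While those run, give the next three weeks to speed, measured as effective sample size (ESS) per hour. Check whether the chain is longer than you need, benchmark BEAGLE with one, two and four threads, and apply the operator tuning suggestions. Then run four shorter chains in parallel with different seeds, combining them once they agree. Each needs its own burn-in, which starting near last month's parameter estimates can shorten. Cap the dataset near its present size, sampling across dates and places, so runtime doesn't creep up.

If it still takes more than two or three days, try a birth-death skyline model. It usually runs more easily, but gives the reproduction number and transmission rate without population size. If they need both, run the skyline monthly and SIR quarterly. Hepatitis C changes slowly enough that one month's sequences may barely move the estimates anyway.

Use week six for an automatic report showing credible intervals, the previous estimates, and a warning when chains disagree or any key ESS is below 200. State exactly what population size means in your model, and any bias you found.

Finally, have a named person at the department run it on their machine using only your instructions, including resuming an interrupted run. Whatever they have to ask you belongs in those instructions.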